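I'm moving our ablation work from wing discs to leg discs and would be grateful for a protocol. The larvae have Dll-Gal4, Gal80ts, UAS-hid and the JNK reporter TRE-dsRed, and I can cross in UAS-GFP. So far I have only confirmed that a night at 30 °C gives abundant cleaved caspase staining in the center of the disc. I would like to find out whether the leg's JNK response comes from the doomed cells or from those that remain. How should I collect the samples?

Transcriptional JNK reporters become visible hours later than active caspase, and dying cells can lose them as apoptosis advances. Your answer will therefore depend on when you look. An overnight pulse could leave only survivors labeled, while dissection straight after a brief pulse could show almost no response. Aim between those stages, even if the ablation is weaker.

1. Cross in the GFP. It persists through recovery and will identify the driver domain.
2. Grow the larvae at 18 °C and start with a 6 h pulse at 30 °C. This is the most important change from your present conditions.
3. Return them to 18 °C and fix batches after 0, 6, 12 and 24 h. About 6 h of recovery suits puc-lacZ in the wing, but you have changed tissue, driver and reporter. TRE-dsRed can rise and fade within roughly a day, so a single collection could miss it.
4. Put larvae lacking hid through identical shifts, and image them with the same settings to establish the leg's normal reporter pattern.
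5. Stain for cleaved caspase in far red, and score caspase, dsRed and GFP separately. Look for the recovery time at which dsRed in dying cells most clearly exceeds both the controls and the 0 h batch.
6. Where caspase is active but dsRed remains at baseline, allow more recovery first. Where death is extensive and only survivors glow, reduce the pulse before deciding that doomed cells lack JNK activity.
7. Collect your main series on the schedule you have chosen. Remember that GFP-positive survivors may be responding to Hid they made themselves, so their signal does not establish communication from dying cells.

The evidence behind these timings is qualitative, and it does not separate pulse length or cooling from total elapsed time, so let your own time course decide. If you later switch to phospho-JNK staining, work out its timing afresh.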